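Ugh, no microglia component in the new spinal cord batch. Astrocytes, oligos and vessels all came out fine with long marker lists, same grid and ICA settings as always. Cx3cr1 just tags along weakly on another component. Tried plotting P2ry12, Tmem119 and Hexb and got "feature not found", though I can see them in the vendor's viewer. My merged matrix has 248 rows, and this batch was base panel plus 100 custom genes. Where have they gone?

They were most likely dropped in the merge. Your 248 rows look like the base panel alone, so an intersection with older batches probably removed the 100 custom genes, leaving ICA too few microglial markers.

Load this batch's original matrix and look for about 348 genes, including P2ry12. If they're there, check the row count after each step, watching for an inner join or a hardcoded gene list. If not, check for custom genes under other IDs, or rebuild from the transcript file.

Then rerun ICA on this batch alone with all genes. Keep joint analyses to shared genes, because filling unmeasured ones with zeros creates a batch effect. If microglia still don't separate, map a summed P2ry12, Tmem119, Hexb and Cx3cr1 score.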